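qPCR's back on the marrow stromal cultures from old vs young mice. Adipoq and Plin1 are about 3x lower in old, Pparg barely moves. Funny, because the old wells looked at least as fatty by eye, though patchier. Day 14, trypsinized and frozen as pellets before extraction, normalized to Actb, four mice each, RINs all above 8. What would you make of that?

My first suspicion is that you lost adipocytes at harvest. Lipid-laden cells can float or burst during trypsinizing and spinning, so if the old cultures had larger, fattier cells, their pellets could be more depleted. That would hit Adipoq and Plin1 harder than Pparg, which less mature cells also express, and leave the RINs looking fine. In some cultures even large adipocytes pellet, though, so this needs checking.

It could also be real. Patches of very fatty cells can look impressive while making up a smaller share of the well, or the old cells may store lipid without maturing fully. Actb is the third candidate, since it falls during differentiation and undifferentiated cells contribute disproportionately.

With your existing cDNA, check the raw Actb Cts, renormalize to Tbp and Rplp0, and add Pparg2 and Fabp4. The deciding test is to harvest sister wells from both ages two ways, lysing one directly in TRIzol (1 mL per well of a six-well plate) and pelleting the other as before. Before aspirating, compare the pellet and surface with an unspun aliquot under the microscope to see where the large cells went. Spin the lysate at 12,000 g for 5 to 10 minutes at 4 °C and leave the fat behind before adding chloroform.

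If the gap disappears with direct lysis, it was the harvest. If it persists, count cells in a parallel well stained with BODIPY, DAPI and a perilipin antibody to distinguish fewer adipocytes from less mature ones.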